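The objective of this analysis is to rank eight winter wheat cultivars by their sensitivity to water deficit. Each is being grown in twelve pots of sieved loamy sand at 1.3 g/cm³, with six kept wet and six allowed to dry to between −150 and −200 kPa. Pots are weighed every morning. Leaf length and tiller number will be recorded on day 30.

Drying this far can roughly triple the strength of loose loamy sand, to about 1 MPa. Since 0.75 MPa suppresses wheat leaf growth and tillering without any water deficit, our ranking might chiefly reflect impeded roots.

We will therefore calibrate penetrometer resistance against water content and estimate it from the morning weights. We will also grow every cultivar in continuously moist sand at 0.2 MPa and, by surface loading, 0.75 MPa. Matching stressed-to-control leaf length rankings across the two systems will count as indirect support for impedance. Pending that, we will attribute effects only to soil drying.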